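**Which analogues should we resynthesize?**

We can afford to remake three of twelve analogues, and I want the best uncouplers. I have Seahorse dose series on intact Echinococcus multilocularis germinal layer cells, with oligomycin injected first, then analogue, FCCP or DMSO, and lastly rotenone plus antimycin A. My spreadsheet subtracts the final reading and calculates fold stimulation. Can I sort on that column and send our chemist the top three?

**Best answer**

Recalculate first. These cells can respond to uncouplers while ignoring rotenone plus antimycin A, so your subtraction may leave tiny or negative denominators and scramble the ranking. The evidence comes from one laboratory, so check whether your own rates drop. If they don't, and the stocks work on mammalian cells, skip the subtraction. Score each well as (after − before) / before across the analogue injection. Rank by both peak rise and the concentration needed, against DMSO and FCCP. Remake only analogues that also lower membrane potential in TMRE staining.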